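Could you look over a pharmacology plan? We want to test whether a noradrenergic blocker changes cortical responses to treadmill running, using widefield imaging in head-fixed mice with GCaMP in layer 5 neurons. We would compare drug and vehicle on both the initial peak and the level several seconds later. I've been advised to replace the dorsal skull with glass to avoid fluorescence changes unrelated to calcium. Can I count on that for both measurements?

You can count on glass for most of the early problem, but not for the late one. Through cleared mouse skull, calcium-insensitive GFP brightens quickly as running begins and then gradually dims. Glass largely removes the brightening, so a large, fast GCaMP rise will be mainly calcium. The dimming remains, even with expression confined to layer 5. Drugs can also alter the artifact, so it won't necessarily cancel between your conditions.

Fit the windows, and prepare two or three mice with only GFP in layer 5, using the same surgery and optics. Give them both vehicle and blocker on your planned schedule. Compare bouts of similar speed and duration, process all animals identically, and plot regional onset averages before and after your usual correction.

Then set the drug-minus-vehicle difference in GCaMP beside the same difference in GFP, separately for the peak and the later level. Where the GCaMP difference is clearly larger, report a drug effect on calcium. Where they are comparable, withhold that claim and test it with electrodes if it is central to the project.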